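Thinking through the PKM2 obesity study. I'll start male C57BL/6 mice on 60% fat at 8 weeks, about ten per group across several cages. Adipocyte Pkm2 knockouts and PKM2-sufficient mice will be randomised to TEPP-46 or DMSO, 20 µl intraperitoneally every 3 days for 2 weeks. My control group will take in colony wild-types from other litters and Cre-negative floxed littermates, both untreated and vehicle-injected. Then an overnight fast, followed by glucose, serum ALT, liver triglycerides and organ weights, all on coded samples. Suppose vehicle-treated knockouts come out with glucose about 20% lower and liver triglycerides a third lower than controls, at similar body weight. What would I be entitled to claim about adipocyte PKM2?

My controls are a mixture, so I should ask whether that could create the difference. Twenty microlitres of DMSO is roughly 0.6 g/kg, given about five times, which is unlikely to lower liver triglycerides by a third. Properly placed loxP sites are usually neutral. Litter and microbiome can shift metabolism, but if colony wild-types made up half my controls and explained everything, they would need about 50% higher glucose and twice the liver triglycerides of the floxed mice. That is implausible on a shared background at similar weight, and my vehicle-injected floxed littermates let me check it directly.

I also consider the Cre driver. Adiponectin-Cre is fat-selective and generally metabolically quiet, whereas aP2-Cre would weaken the attribution to adipocytes because it can also act in macrophages.

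With selective deletion confirmed, I can claim that losing adipocyte PKM2 lowers fasting glucose and liver triglycerides in high-fat-fed male mice without a difference in body weight, so it contributes to those features of obesity. I'll show the littermate comparison beside the pooled one and expect them to agree. I can't yet claim improved insulin sensitivity, a particular fat-to-liver mechanism, or that PKM2's enzymatic activity is responsible.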